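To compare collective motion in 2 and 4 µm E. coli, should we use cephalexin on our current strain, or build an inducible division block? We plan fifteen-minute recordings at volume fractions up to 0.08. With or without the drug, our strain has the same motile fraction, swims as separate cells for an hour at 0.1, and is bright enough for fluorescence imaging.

People usually fear that an antibiotic will stop cells swimming, but your unchanged motile fraction answers that.

A subtler risk with any shape treatment is a side effect that emerges only in crowds. Cephalexin can intensify Antigen 43 adhesion, confounding length with clumping and making a validated Δflu deletion necessary. For that to matter, cells must actually stick under the recording conditions. Yours remain separate at both lengths, at a higher density and for longer than you need.

Go with cephalexin and the strain you have, since new genetics would gain you nothing here. Treat until length doubles, match the two suspensions by volume fraction, and film at the same chamber height, measuring density and swimming speed where you image.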